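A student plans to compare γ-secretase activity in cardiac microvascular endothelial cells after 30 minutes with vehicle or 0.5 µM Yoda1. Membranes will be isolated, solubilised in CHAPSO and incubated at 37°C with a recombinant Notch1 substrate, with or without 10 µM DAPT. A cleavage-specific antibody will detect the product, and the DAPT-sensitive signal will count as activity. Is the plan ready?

Defining an activity by what one inhibitor removes is risky if the inhibitor also suppresses a second contributor. Catalase, for example, can overstate peroxide's part in honey's antibacterial action because it also protects bacteria against methylglyoxal. In living endothelial cells, DAPT likewise trims Yoda1-evoked calcium entry by some 30%, so a modest downstream loss calls for calcium recordings and confirmation with the ADAM10 inhibitor GI254023X.

For that to happen, DAPT must be present while calcium is entering a cell. Here it arrives after stimulation has ended and the membranes have been dissolved, leaving no entry to reduce.

The student can proceed as planned, using equal membrane protein and an incubation within the linear range, and subtracting each sample's DAPT reaction from its uninhibited partner.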